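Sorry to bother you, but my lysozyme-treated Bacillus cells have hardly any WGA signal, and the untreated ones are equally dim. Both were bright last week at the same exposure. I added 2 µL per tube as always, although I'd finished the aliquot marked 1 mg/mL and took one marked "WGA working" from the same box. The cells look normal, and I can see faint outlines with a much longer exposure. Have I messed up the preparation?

Your preparation is probably fine. The likeliest explanation is that "WGA working" is already diluted, so your usual 2 µL delivered far less lectin. That fits both samples being equally dim.

Ask whoever made it for the concentration, and aim for the same final concentration as last week, when you added 2 µg per tube. Around 5 to 10 µg/mL is typical. If you still have the cells, restain for 10 to 15 minutes in the dark and wash gently, since the treated ones are fragile.

If nobody knows, try 2, 10 and 50 µL on untreated cells in the same final volume, ideally alongside a known stock. If more doesn't help, the aliquot has probably degraded or bleached, so make a fresh 1 mg/mL stock.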